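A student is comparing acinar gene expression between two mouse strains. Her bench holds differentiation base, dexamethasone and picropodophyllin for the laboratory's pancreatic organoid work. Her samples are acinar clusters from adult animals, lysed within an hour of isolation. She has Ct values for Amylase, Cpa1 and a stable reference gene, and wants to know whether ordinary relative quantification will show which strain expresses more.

A hasty verdict would reject these values because the cells never received a differentiation treatment. Tracing where the transcripts came from shows why that is wrong.

Acinar cells expanded into duct-like organoids lose much of their enzyme expression. Restoring it takes dexamethasone and picropodophyllin during days 0–4, followed by withdrawal, because longer exposure blunts maturation. In such cultures, Ct partly reflects the drug schedule.

These clusters were lysed within an hour. They never became duct-like and need no pulse, so the usual calculation applies.

With near-perfect amplification, N starting copies become N × 2^Ct copies at the detection threshold. That threshold is fixed, so N is proportional to 2^(−Ct). Dividing by the reference cancels differences in input and gives 2^(−ΔCt), where ΔCt is target Ct minus reference Ct. Expression in strain A relative to strain B is therefore 2^(ΔCt of B − ΔCt of A).

She should average technical replicates, compare ΔCt values with each mouse as one replicate, and report that ratio for both genes.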